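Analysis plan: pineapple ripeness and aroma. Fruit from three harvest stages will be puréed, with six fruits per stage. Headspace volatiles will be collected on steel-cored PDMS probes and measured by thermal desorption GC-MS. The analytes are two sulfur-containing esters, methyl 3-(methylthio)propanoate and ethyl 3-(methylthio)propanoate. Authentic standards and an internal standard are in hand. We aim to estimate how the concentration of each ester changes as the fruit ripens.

Steel-cored probes are a concern when methanethiol is sought, because it can go undetected, or when its oxidation might inflate reported disulfide and trisulfide. Such work calls for a thin film paired with a glass-jacketed stir bar. Both of our analytes are stable thioethers, and neither is a thiol oxidation product. We will therefore retain the PDMS probes, extract for 120 minutes, calibrate in purée, and compare concentrations across stages. Because sampler performance is inconsistent between laboratories, low-level ester spikes will confirm recovery and precision in our hands.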